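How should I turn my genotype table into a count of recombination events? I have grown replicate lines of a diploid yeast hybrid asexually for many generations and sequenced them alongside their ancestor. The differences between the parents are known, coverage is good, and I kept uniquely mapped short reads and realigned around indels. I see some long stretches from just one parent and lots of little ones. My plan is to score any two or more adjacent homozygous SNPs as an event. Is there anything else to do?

Raise your minimum to ten SNPs, and then test that minimum on spores from your own lines.

Two agreeing markers feel like two observations, but they often sit on the same reads, so one alignment problem can fool the caller at both. You are also searching a huge number of sites for something rare. Even at around 70x with your precautions, runs below ten markers can be false, and pairs and triplets are the most suspect.

Start with sites that are heterozygous in your ancestor and have usable calls in every line. Find uninterrupted runs from one parent, and inspect coverage for missing segments or chromosomes. Ordinary coverage argues against a deletion, but it cannot tell you that the genotype is right. Apply the ten-marker rule before joining neighboring runs, or several weak calls may add up to an apparently strong one. Label everything smaller "unconfirmed," leave it out of your counts and rates, and don't call it gene conversion.

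Next, sporulate a few lines and sequence a full tetrad from each, because haploids are much easier to genotype. If the diploid really was homozygous, all four spores will match. A 2:2 split, or the odd 3:1 from meiotic conversion, means both alleles were still there.

Bin the tested runs by marker number and work out the fraction refuted in each bin. Your final minimum is the smallest number with no refutations in that bin or any higher one. Zero failures in n independent tracts still allows an error rate up to roughly 3/n at 95% confidence. Use that minimum for all similarly sequenced lines, even those without four viable spores.

Finally, show how the total moves as the minimum changes. Ten comes from limited experience with an older caller, and yours may do better. You will miss some real short conversions, so verify any that matter by spores or Sanger sequencing and list them separately.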